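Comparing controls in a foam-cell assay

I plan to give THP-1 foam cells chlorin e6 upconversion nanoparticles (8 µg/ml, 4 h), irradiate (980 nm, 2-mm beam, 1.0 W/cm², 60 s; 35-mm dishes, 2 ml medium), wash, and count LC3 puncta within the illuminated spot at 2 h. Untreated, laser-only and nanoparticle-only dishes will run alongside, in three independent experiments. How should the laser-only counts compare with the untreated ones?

Let's start with what we count. LC3 puncta report autophagosomes, which accumulate when formation rises or clearance slows. Without nanoparticles, we have no upconversion and no chlorin e6, and 980 nm photons drive very little photochemistry in cells. Water does absorb them, though, and heat stress can induce puncta. Could we get the signal with no photodynamic action at all?

We would need several degrees of warming, probably for minutes, so let's estimate roughly what we get. A 2-mm beam covers 0.031 cm², giving 31 mW, or 1.9 J over the minute. Our medium is about 2 mm deep, and water absorbs about 0.5 per cm, so we capture around 10%. That is 3 mW, or 0.2 J, which warms 2 ml by about 0.02 °C.

We count inside the spot, however, so local heating matters more. Heat diffuses a millimetre through water in several seconds, escaping into the surrounding medium throughout the exposure. Balancing our 3 mW against that conduction gives a rise of roughly half a degree, perhaps one. A minute of that is well short of heat shock.

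Could the background hide something? Lipid loading and washing can affect basal puncta, but both groups share them, provided we give untreated dishes the same time outside the incubator.

We should therefore expect laser-only counts to match untreated counts within ordinary variation, both showing the foam cells' basal level. A clear excess confined to nanoparticles plus light would not be explained by the laser warming the medium.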